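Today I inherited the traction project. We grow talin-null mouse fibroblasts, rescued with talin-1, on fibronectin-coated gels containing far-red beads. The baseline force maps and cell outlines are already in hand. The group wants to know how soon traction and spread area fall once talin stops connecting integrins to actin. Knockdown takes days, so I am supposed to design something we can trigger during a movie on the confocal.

The choice of connector will decide this experiment. My first instinct is a covalent photocleavable insert, on the theory that myosin will pull the cut ends apart. That is an unsafe assumption. With PhoCl or PhoCl2c in talin, I should not expect collapse even near 1,000 mW/cm² at 405 nm, and any retraction could be light damage. Why they fail is unresolved.

The AsLOV2-Zdk2 dimer needs roughly 300 times less intensity. Although noncovalent, it lasts around 170 seconds at 11 pN in the dark. Using exp(−t/lifetime), I get about 70% still attached after a minute at that load. I would be wary of prolonged loads around 20 pN.

I also need released molecules to stay apart between pulses. That means slow-rebinding V416L. Wild type will collapse only some cells, and I427T reconnects too fast.

My order of work is as follows.

1. I split talin-1 after residue 447, making head–mCherry–AsLOV2(V416L) and Zdk2–YPet–rod as separate chains.
2. I express them singly and together in null cells. Only the combination should rescue spreading in darkness.
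3. I record talin at 514 and 561 nm and disable the activating 488 nm line.
4. I deliver repeated 458 nm pulses to a region, beginning around 3 mW/cm² with four scan iterations.
5. I repeat that exposure on the light-insensitive C450A/L514K/G528A/L531E/N538E version, whose area and traction should hold steady.
6. I plot area and traction against baseline and inspect both colors. Release should send the rod inward and leave the head behind, with collapse in tens of seconds and unlit adhesions intact.

A feeble response calls for closer pulses, within what the control tolerates. Since load and split position both affect the outcome, I would also apply external stress before concluding that the linkage is unnecessary on these gels.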